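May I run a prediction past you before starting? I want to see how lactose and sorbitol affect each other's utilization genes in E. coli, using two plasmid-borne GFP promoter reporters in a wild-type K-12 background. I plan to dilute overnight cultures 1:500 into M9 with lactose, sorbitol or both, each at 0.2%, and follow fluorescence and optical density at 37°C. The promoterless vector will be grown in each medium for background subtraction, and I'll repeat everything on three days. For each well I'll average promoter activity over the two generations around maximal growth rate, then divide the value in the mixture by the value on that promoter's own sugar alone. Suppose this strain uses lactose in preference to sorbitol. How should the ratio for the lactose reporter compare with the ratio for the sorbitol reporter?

My first thought is that the lactose ratio should be much the higher of the two. If lactose is preferred, its genes should stay on in the mixture while the sorbitol genes are held down.

I do wonder whether 0.2% fully induces each system, since a weakly induced promoter might look repressed. But that is about 6 mM lactose and 11 mM sorbitol, well above the concentrations their uptake systems need. More importantly, each promoter is compared with itself at the same concentration of its own sugar, so any shortfall in induction from the dose is present in both numerator and denominator. If lactose reduces sorbitol uptake and thereby lowers the internal inducer, that is part of the regulation you want to measure. Could consumption make the concentrations diverge? After a 1:500 dilution, the two generations around maximal growth should come while plenty of sugar remains, before lactose runs out and the sorbitol genes are released.

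So I would keep the prediction. The lactose reporter's ratio should be near one, perhaps a little below if growth on the mixture lowers cAMP. The sorbitol reporter's ratio should be well below one, largely because growth on lactose supports less cAMP–CRP activation than growth on sorbitol alone. It need not reach zero, but it should be clearly the smaller ratio, and your design is suited to showing that.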